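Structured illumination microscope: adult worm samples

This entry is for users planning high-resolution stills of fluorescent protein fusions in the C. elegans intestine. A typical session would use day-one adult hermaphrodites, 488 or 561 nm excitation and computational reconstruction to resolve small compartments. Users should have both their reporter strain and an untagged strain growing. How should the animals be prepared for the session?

Trial brief 95°C water fixation first. It removes most visible gut autofluorescence in these adults at both wavelengths, whereas reconstruction sharpens glowing granules along with your reporter.

1. Prepare live and fixed worms of both strains, because heat spares only some fusions.
2. Keep acquisition and display settings identical, so that differences reflect the treatment.
3. Judge background in untagged worms, where no tag contributes.
4. Inspect the reporter away from granules, since brightness can survive while pattern is lost.

Stay live if the reporter fails. Fix if it survives and background drops.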